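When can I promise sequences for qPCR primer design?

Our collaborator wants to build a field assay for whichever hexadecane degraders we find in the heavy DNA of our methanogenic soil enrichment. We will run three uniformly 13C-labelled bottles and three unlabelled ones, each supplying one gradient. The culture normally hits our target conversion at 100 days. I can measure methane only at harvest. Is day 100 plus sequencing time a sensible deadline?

Budget up to 200 days plus sequencing. Fully labelled hexadecane can be degraded many weeks late, despite carbon's small ordinary isotope effect, so harvesting everything on day 100 could leave you without trustworthy primer targets.

Take single controls on days 90, 100 and 115, and single labelled bottles on days 105, 140 and 170. Measure methane before extracting, pair bottles by blank-corrected fraction of theoretical yield, and choose targets enriched in heavy DNA within those pairs. These dates rest on limited evidence, so revise them once you have labelled timings of your own.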